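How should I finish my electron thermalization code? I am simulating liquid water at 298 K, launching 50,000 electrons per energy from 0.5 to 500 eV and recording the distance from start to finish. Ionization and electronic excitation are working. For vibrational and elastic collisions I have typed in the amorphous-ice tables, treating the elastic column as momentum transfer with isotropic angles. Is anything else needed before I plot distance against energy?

Replace your elastic column below 100 eV with liquid-microjet-derived mean free paths and their companion differential cross sections. Your isotropic reading of the ice numbers is correct, but they still scatter too weakly and inflate distances, most of all under 20 eV. Scaling them to fit one region leaves others wrong.

Compute σ_el = 1/(33.4 λ_el), which gives nm² for λ_el in nm. At each energy, accumulate (dσ/dΩ)sin θ, normalize it and invert it to pick θ. The azimuth is uniform. Expect σ_el(1 − ⟨cos θ⟩) to be roughly 3–10 times smaller than σ_el. Without angular tables, the next best choice is isotropic scattering with the liquid momentum-transfer cross section.

Below the tables, let elastic values keep rising, and let vibrational values fall below their peak near 1 eV. Vary both assumptions.

Not every group finds the same improvement, so put three checks on your plot: photoinjection distances under 2.5 eV, the 7–8 nm RMS radiolysis separation at 8–14 eV, and approximate continuous-slowing-down ranges at your highest energies. Multiply any Gaussian spur width by √3 first.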